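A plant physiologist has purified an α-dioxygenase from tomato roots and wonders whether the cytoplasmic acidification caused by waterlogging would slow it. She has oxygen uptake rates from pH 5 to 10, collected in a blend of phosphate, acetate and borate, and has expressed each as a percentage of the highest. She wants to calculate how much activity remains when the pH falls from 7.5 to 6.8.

Each measured rate reflects both pH and buffer. Write it as

v(pH) = a(pH) × g(pH),

where a is the uninhibited rate and g is the fraction that the buffer leaves active. Dividing by the rate at the apparent optimum, p, gives

v(pH)/v(p) = [a(pH)/a(p)] × [g(pH)/g(p)].

She wants the first bracket, but obtains it only if g is constant. Phosphate can strongly suppress purified α-dioxygenases, and it is in every one of her assays. Its protonation changes with pH, so g may change too, turning a plateau into a peak. The procedure follows from this.

1. Bring g as near to one as possible. Remeasure in separate buffers: sodium acetate–HCl at pH 5–6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Titrate 0.2 M stocks at assay temperature and dilute to 0.1 M. Leave out PIPES, HEPES and MOPS, which may also inhibit.

2. Fix the other influences on a. Use 25 °C, 2 mM myristic acid and 1% (v/v) Triton X-100, which raises measured activity. Take initial oxygen uptake in Tris at pH 7 as the reference.

3. Cancel a to expose g. For two buffers at identical pH, v₁/v₂ = g₁/g₂. Compare Tris with glycine at pH 9 and plot separate series, since averaging would hide this ratio.

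4. Keep pH constant. Capacity is 2.3 × C × f × (1 − f), with concentration C and f = 1/(1 + 10^(pKa − pH)). Acetate at 6 and Tris at 7 supply only about 12 and 17 mM per unit. That should cover a reaction limited to roughly 0.25 mM oxygen, but measure pH before and afterward.

5. Validate an extra buffer for pH 6.8, where both are poor. Add increasing amounts to the reference at matched pH and ionic strength, rejecting it if rates decline beyond replicate scatter.

6. Confirm any steep decline in a second buffer, remembering that acid also lowers substrate solubility. Then calculate v(6.8)/v(7.5).

Few homologues have been examined and the mechanism is unknown, so g must be checked for the tomato enzyme itself.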